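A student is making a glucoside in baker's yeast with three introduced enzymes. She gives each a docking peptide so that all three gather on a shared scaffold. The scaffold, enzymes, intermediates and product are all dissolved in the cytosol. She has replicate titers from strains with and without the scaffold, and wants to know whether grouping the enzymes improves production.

**Question 1. When can gathering enzymes cost yield through lack of room?**

This can happen when several enzymes are anchored on lipid droplets to make a hydrophobic product, because they appear to compete for limited surface. In that setting, screen single anchors first, starting with the enzyme whose substrate most prefers oil. Labs disagree on whether combining anchors hurts, so check any such combination against the best single fusion.

**Question 2. Does that concern apply to her strains?**

It does not. Her scaffold is dissolved in the cytosol, so none of her enzymes occupies droplet surface. Her compounds also stay in water. Ranking substrates by oil preference or screening droplet anchors would tell her nothing useful.

**Question 3. How should she answer her question?**

She should make the ordinary comparison. Using cultures harvested at the same time, she divides the mean titer with the scaffold by the mean without it, reports the uncertainty across independent transformants, and checks that growth was similar. If the gain is reproducible, she keeps the three-enzyme assembly.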